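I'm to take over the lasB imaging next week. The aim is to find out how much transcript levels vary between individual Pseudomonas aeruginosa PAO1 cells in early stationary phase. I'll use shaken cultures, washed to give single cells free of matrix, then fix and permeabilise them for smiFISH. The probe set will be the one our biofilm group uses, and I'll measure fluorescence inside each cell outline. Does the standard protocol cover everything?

The shared probe set reminds me of the extra step needed for biofilms. In mature, unfixed static PAO1 biofilms, these probes show nothing on extracellular DNA fibres until the fibres have been partly digested with DNase I. That matters when the target is on the fibres.

My targets will be inside washed single cells, with no matrix around them. There are no fibres to digest, and the probes' route through the cell envelope is already provided by permeabilisation. Using the same probes gives me no reason to borrow the biofilm preparation.

What I do need is consistent handling. I'll harvest at the same growth stage each time and fix promptly, since bacterial mRNA turns over quickly. I'll permeabilise every sample alike, hybridise, wash and image at fixed settings, with a negative probe control to estimate background. Then I'll outline the cells, subtract background and compare the distributions across independent cultures.

The standard protocol covers this job, so I'll run it without matrix digestion.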